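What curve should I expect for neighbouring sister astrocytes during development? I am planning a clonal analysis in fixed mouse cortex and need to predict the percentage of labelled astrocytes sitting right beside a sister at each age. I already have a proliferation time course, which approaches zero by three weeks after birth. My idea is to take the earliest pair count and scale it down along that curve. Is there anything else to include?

Start with a flat line at roughly 20% across postnatal days 4, 7 and 21. Scaling by proliferation would leave your last point severalfold too low.

Your calculation omits how long a pair lasts. Early sisters move apart, whereas later ones travel less and some seem to stop next to each other. Fewer pairs form, but fewer break up, and the continued growth of astrocyte territories does not get rid of them.

To test the prediction, identify sisters by rare shared colours and proximity. Call them a doublet if their three-dimensional separation is below your mean nuclear diameter, around 6 µm. Divide cells in doublets by all labelled astrocytes scored in each mouse, and multiply by 100. Measure division separately with EdU or Ki67, and assess movement from the spacing of EdU-positive sisters after 24-hour and 48-hour delays.

Support for the exact percentage is thin, and modest age differences are possible. Include a three-week sample to see how large the persistent fraction is in your hands.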